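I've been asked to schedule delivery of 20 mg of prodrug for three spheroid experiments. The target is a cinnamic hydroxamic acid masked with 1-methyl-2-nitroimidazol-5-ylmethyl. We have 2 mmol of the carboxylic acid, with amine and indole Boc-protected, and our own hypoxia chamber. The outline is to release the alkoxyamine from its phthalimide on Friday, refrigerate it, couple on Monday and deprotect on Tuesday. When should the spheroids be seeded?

Chamber time is normally the bottleneck, but we have our own, so I can leave that aside.

What strikes me is that every date hangs on an intermediate waiting intact for its next step. A timetable borrowed from related compounds assumes that this one keeps as they do. If it doesn't, the delay is a whole new route, and everything prepared downstream goes to waste.

Friday's product would be O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which is known to be unstable. I could easily have spheroids ready and nothing to dose them with. Could I simply couple on Friday? Neither the rate nor the mechanism of decomposition is established, so I can't build a schedule on either speed or refrigeration.

I'll make the protected hydroxamic acid first and alkylate it. Days one and two go to carbonyldiimidazole activation and overnight reaction with hydroxylamine hydrochloride, while I prepare the chloromethyl nitroimidazole, handling it as a potent alkylator. On day three I'll pilot the alkylation: sodium hydride in dry DMF, −5 °C, 20 minutes, then the chloride, 1.0–1.1 equivalents each, and 18 hours at room temperature. Batches stay small and unheated because of the runaway hazard. I expect 70–85% there, and 20–30% overall after deprotection and HPLC, which is ample. I'll allow two weeks, and have the spheroids seeded once carbon NMR confirms the O-alkyl product.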